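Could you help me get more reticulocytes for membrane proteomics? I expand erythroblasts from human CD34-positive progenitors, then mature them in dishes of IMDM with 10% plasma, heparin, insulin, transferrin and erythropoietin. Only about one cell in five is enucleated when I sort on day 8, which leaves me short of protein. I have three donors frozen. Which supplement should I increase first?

Increasing supplements is customary, but it leaves the likely restriction, IMDM itself, which even 10% plasma does not correct. Human plasma-like medium (HPLM) can roughly double day 8 enucleation while giving more cells. It needs only 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% human serum.

The evidence is narrow, so run each of your donors in both bases with those supplements, equal seeding, and feeds on days 3 and 6. On day 8, choose whichever gives the higher yield, calculated as viable cells × enucleated fraction ÷ cells seeded.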